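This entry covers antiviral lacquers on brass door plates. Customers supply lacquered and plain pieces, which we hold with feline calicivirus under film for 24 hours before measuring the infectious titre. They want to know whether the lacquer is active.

1. Run three sterile plastic dishes alongside, with identical inoculation, timing and recovery. Active metal can make a working lacquer score zero. Even stainless-steel filter can cost coronavirus OC43 over four log in a wet day.
2. Subtract the brass mean log titre from the plastic's, which excludes natural decay.
3. If the difference is large, retest all surfaces with 75 µL dried in a safety cabinet for about three hours, to limit the metal's action.
4. Credit the lacquer only if brass then matches plastic, because copper alloys may remain active.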